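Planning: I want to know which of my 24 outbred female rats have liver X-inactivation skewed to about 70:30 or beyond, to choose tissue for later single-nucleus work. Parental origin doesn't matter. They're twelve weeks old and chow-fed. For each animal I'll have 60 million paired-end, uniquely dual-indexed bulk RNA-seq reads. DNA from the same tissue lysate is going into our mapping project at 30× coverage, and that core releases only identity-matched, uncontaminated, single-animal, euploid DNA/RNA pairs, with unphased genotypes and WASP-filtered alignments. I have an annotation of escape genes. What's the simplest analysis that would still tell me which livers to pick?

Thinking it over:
Since I don't care which parent's X is favoured, I only need the size of the imbalance. In a liver skewed 70:30, most heterozygous genes subject to inactivation should show roughly that ratio, whichever allele happens to be the reference. Without phase I can't add alleles across genes, but I can take the larger allele's fraction at each and summarise those.

That fraction exceeds one half through sampling alone, so could a balanced liver pass? At ten reads a site, it would typically read about 0.60. At fifty reads it falls to about 0.55, while a true 0.70 is barely biased. Sixty million reads should leave me dozens of adequately covered genes in most animals, although a rat with two closely related X chromosomes may offer few.

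Regulatory variants in outbred rats can also push a gene to 70:30, but they act locally and are unlikely to move the median across the chromosome that far. Escape genes pull towards balance, and I can drop those using my annotation. False heterozygotes, mismatched samples, mapping bias or an abnormal X count could mislead me more broadly, but 30× genotypes, WASP filtering and the core's release criteria already deal with them.

Then there is the liver itself. Polyploid hepatocytes duplicate their active and inactive X chromosomes together, so they preserve the original choice. Clonal patches could make a tiny sample look skewed, but healthy twelve-week-old rats on chow have no reason to carry large regenerative nodules, and an ordinary tissue piece spans many patches.

I'll count RNA alleles at DNA-heterozygous exonic X sites outside escape genes and any pseudoautosomal sequence, keep the best-covered site per gene with at least fifty reads, and take each animal's median major-allele fraction. I'll pick livers at about 0.70 or above, highest first, leaving uncalled any with fewer than ten informative genes. I'm confident that is enough for choosing tissue, with only animals near the cutoff liable to swap sides.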